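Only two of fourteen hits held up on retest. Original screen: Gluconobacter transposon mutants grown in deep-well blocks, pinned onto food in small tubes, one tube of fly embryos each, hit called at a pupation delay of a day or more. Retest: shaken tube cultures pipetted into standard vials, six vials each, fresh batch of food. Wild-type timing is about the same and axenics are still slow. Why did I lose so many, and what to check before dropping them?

Most were probably false positives. With one tube per mutant, differences in embryo number or food moisture easily produce a day's delay, so two of fourteen isn't unusual.

However, your retest could also have rescued real hits. Gluconobacter needs plenty of oxygen, so weak growers pinned from deep wells may have started at much lower doses. A heavy pipetted inoculum might itself feed the larvae and hide a metabolic defect, though that's uncertain in flies. Fresh food could also mask a nutritional defect without shifting either control.

Before dropping the twelve, run them once with both inoculation methods in the original small tubes, with six replicates, equal embryo numbers and wild type alongside. Count CFU at inoculation and in food and washed larvae around day three, and include the old food if any remains. Delay only after pinning suggests an establishment defect if counts stay low, or a metabolic one if they're normal. Check by diluting the shaken culture to the pinned dose. Delay only on old food suggests diet dependence. Drop those that show no delay.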